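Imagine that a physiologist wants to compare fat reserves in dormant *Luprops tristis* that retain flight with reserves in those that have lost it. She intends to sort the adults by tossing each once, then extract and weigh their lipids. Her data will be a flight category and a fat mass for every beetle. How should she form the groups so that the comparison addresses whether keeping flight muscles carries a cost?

Observed flight requires both capacity and response, so the fraction flying equals the fraction capable multiplied by their response rate. For tossed, fully dormant *L. tristis*, that rate is effectively zero. Capable animals would therefore fill her "flightless" group.

A wet tile produces mass takeoff. She should half cover an earthen tile with water, clear of its tray's walls, add 20 random beetles and catch the fliers in a surrounding cage, waiting well beyond the slowest pilot takeoff. Response may still be incomplete, so she should assign beetles to the muscle-loss group only when dissection confirms degeneration.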